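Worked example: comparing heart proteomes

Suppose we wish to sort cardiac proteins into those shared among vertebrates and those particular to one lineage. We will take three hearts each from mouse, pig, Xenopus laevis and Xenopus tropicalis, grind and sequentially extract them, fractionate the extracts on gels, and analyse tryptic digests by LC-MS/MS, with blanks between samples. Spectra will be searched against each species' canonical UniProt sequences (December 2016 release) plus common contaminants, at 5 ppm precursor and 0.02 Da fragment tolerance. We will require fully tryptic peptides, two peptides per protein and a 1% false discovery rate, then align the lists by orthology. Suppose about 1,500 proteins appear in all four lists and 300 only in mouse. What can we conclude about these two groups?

The obvious reading is that the 1,500 proteins form a conserved cardiac core and the 300 are particular to the mouse lineage.

These claims need different evidence. The first rests on detection, while the second rests on failure to detect, and a search can identify only sequences in its database. In 2016, mouse was far better curated in UniProt than pig or either frog, whose entries were more often missing, fragmentary or poorly annotated. An abundant frog protein without a usable entry would be scored as absent. The duplicated genes of X. laevis further complicate orthology matching. In addition, LC-MS/MS samples scarce proteins inconsistently, so an orthologue yielding one peptide fails the threshold that its mouse counterpart passes with two. Blanks and the 1% false discovery rate guard against false identifications, but do nothing about these omissions. Among thousands of proteins, such effects could readily account for much of the 300.

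We should check each candidate for orthologues in the other genomes, search again with comparably complete genome- or transcriptome-derived databases, and test the remaining absences with targeted peptide measurements.

The shared group holds as a set of heart proteins common to these four tetrapods, and is probably an undercount. The 300 can be described only as detected in mouse alone under this workflow, and their lineage specificity is not established.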